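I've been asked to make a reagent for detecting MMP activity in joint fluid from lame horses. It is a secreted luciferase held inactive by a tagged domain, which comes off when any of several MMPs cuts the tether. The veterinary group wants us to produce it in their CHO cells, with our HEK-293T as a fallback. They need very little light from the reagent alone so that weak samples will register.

Anything that joint fluid can cut, the producer cells might cut first. The fallback is no refuge: HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can turn on nearly all of such a reagent. Marimastat would only dim that background, so I'd need all five genes gone.

I can't carry that gene list over to hamster cells. First I'll express the sensor in CHO beside a version with an equally long 3C protease tether. If both glow, the mask needs work. If both are dark enough, I can use the cells as they are.

If only the MMP version glows, I'll profile the whole MMP family by RT-qPCR and target those expressed. That means Cas9 electroporation with three guides per gene, single-cell sorting, sequencing every locus, and confirming normal yield of unmasked luciferase. I should warn the vets that this takes weeks at least.

The knockout evidence is sparse and labs disagree, so I'll measure (undigested − mock)/(unmasked − mock) at matched expression. It should equal the 3C value, with added MMP restoring the light.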